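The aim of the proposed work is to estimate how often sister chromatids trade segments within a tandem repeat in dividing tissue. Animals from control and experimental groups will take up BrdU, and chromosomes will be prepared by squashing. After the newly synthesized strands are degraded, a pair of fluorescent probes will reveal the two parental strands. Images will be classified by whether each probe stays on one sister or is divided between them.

**Fixation is the deciding choice.** All specimens will receive 13% acetic acid/4% formaldehyde, prepared from 620 µL water, 250 µL 16% formaldehyde and 130 µL glacial acetic acid. The 45% acetic acid/2.2% formaldehyde familiar from ordinary DNA FISH is excluded because even a few minutes of exposure can allow BrdU-independent hybridization. Acid-induced breaks are thought to make both strands digestible, putting signal on the wrong chromatid and causing misclassification in either direction.

**Processing will follow a fixed order.** Solutions will contain 1 mM EDTA, apart from the digestion mix and its preceding rinse.

1. Supply BrdU for a single S phase. Feeding for 16–18 hours suits fly germline stem cells dividing roughly every 12 hours.
2. Allow 5–10 minutes of swelling in 0.5% sodium citrate, followed by 4–5 minutes in the low-acid fixative.
3. Squash the tissue and freeze it in liquid nitrogen. Take off the coverslip, dehydrate with ethanol and dry.
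4. Rehydrate for RNase A treatment (37°C, 15 minutes). Postfix with 4% formaldehyde/PBS, then dehydrate and dry again.
5. Apply Hoechst 33258 (0.5 µg/mL, 15 minutes) and expose to 365 nm light (5,400 J/m²).
6. Remove nicked strands with exonuclease III (3 U/µL, 37°C, 15 minutes).
7. Wash, soak in 50% formamide/2× SSC (room temperature, 10 minutes), and pass through cold ethanol.
8. Hybridize denatured, chilled probes to the undenatured specimen (37°C, 16 hours).

**Scoring depends on validation.** Tissue never given BrdU will pass through every step and must remain essentially dark. Any signal will prompt tests of lower acid concentrations until the control clears with morphology still usable. Labeled chromosomes lacking exchange must carry the two probes on opposite sisters. Only then will groups be compared.

**The supporting evidence is limited.** The 13% formulation is a working recipe from fly testis rDNA, so we will validate it separately in any other tissue.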